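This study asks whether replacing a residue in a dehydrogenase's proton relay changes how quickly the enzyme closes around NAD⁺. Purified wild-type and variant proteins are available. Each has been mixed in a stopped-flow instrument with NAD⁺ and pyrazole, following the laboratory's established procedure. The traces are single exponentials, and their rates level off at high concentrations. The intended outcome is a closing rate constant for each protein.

The pyrazole plateau will not be accepted as closure without a cross-check. Pyrazole traps the closed enzyme by binding, losing a proton and forming an adduct. The chemistry after binding is first-order, so extra pyrazole cannot hasten it, and a damaged relay may make it the slowest step.

1. We will repeat the assay on both proteins with trifluoroethanol, which deprotonates without forming an adduct, and caprate, which is already ionized.
2. We will follow tryptophan quenching (excitation 295 nm, emission 320–340 nm), varying both NAD⁺ and trap.
3. We will compare limiting rates with wild type, trap by trap. A large loss confined to one trap will be attributed to its chemistry.
4. We will estimate closing and reopening constants by globally fitting the fastest trap's curves through numerical integration, with a fluorescence factor for each enzyme species.

Assuming traps bind after closure, any model needing very different closure constants for different traps will be rejected. Estimates will be labeled model-dependent, since even the fastest trap may partly limit the rate. If the traps agree, the established procedure stands.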